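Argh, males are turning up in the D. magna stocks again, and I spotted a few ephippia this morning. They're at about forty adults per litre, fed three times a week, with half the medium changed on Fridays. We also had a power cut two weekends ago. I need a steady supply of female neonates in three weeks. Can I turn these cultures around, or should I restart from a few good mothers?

Restart from good mothers today, and keep the thinned stocks as backup. Three weeks is enough, but only just. Crowding with gaps in feeding is the likeliest trigger. The power cut may have contributed, especially if it reset the light timer, so check that you still have sixteen hours of light and 20 °C.

Pick ten to fifteen females with large, ordinary broods and no ephippia, and give each her own 100 mL. Feed daily at about 0.1 to 0.2 mg of algal carbon per animal, renew the medium three times weekly, and remove young promptly. Sex is set before eggs enter the brood chamber, so the next brood or two may still contain males.

Over the next few days, raise female neonates from these mothers at ten per litre. They should first reproduce at around nine days and reach their third brood at fifteen to seventeen days, in time for your work. Twenty such mothers should comfortably supply a few hundred neonates every three days. Stagger their start dates to even out the supply.

Broods are usually one sex, so check a few young from each for the male's longer first antennae. If males persist beyond ten days, try fresh medium and algae, and ask another lab for adults of the same clone as insurance.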